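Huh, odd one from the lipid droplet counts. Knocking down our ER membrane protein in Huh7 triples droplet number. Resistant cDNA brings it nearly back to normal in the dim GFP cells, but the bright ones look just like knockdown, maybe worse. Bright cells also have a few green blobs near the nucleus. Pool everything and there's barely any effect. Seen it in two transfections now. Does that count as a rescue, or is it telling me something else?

It looks like a real rescue at low expression, with an overexpression artefact in the bright cells. Pooling hides it because the two populations pull in opposite directions. I'd call it provisional until you've shown that dim GFP alone doesn't do the same.

These are the explanations I'd consider, likeliest first:

- Excess protein is distorting the ER. If GFP is fused to your protein, the blobs are probably stacked membranes or whorls, which weakly dimerising tags such as EGFP encourage. Switch to mEGFP (A206K), or use untagged protein with a separate marker.
- Too much protein is acting as a dominant negative, for example by soaking up a partner. This would persist without the tag, so the fix is lower expression.
- The protein is aggregating, or heavy transfection is stressing the cells, and ER stress itself promotes droplets. Use less plasmid, made up with empty vector, and image earlier.

The quickest test is to put the construct into both control and knockdown cells, alongside an ER-targeted GFP control. If bright cells gain droplets without knockdown, and only with your construct, overexpression is enough to cause the phenotype. Costain for calnexin and p62 too. Calnexin-positive blobs suggest reorganised ER, while p62-positive ones suggest aggregates. If you count droplets with BODIPY 493/503, change to a far-red stain, because it overlaps with GFP and the blobs could be counted as droplets.

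From your existing images, plot droplet number against GFP intensity per cell, including GFP-negative neighbours. High counts in negative cells, a dip in dim cells and a rise in bright ones would support this reading. Fix the intensity window before a third experiment, apply it to every condition, and report the whole curve. Check that endogenous protein is still depleted in the rescue wells.

For a cleaner version, use low-copy lentivirus with a weak or doxycycline-inducible promoter, and match endogenous levels by western. Sorting the dim cells is a good stopgap.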